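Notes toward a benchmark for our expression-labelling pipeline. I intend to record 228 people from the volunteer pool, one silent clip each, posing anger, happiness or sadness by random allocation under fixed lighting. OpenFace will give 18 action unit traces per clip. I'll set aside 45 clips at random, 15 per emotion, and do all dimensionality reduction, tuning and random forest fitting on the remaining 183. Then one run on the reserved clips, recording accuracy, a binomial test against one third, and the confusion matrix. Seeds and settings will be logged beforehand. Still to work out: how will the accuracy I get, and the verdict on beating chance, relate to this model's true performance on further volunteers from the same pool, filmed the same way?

The obvious reading is that test accuracy fairly estimates this model's performance on new volunteers, with the three emotions equally frequent. It will be imprecise: with 45 clips, the standard error is roughly 6 to 7 percentage points, so an observed 80% would carry a 95% interval of about 65 to 90%.

What could undo the verdict is a chance distribution that isn't really binomial. That would matter if outcomes were dependent, as with repeated clips from one person or overlapping cross-validation training sets, or if the test clips had influenced tuning. Here each clip is a different person, and the model is fixed before its single run. Small numbers don't invalidate an exact test. Fixing 15 clips per emotion keeps an uninformative model's expected score at 15, even if it favours one label, and such favouritism only narrows the spread, making the test conservative.

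I'll need 21 of 45 correct, about 47%, for one-sided significance at 5%. A model with true accuracy of 65% or more will almost always clear that, one at 45% will do so about half the time, and a useless one at most about one time in twenty.

So the straightforward reading holds. The accuracy will be an unbiased estimate, good to roughly 12 to 15 points either way, and the binomial verdict will be valid for this pool and filming setup.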